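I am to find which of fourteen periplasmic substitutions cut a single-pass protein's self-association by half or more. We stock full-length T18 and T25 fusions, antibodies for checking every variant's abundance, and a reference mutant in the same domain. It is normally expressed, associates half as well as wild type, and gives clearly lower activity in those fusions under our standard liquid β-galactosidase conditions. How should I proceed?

Unstable variants could pass for poor binders, but the abundance checks will catch them.

I will be calling mutants unaffected on the strength of a downstream reporter, which misleads when output tops out well before binding does. Anchored two-hybrid fusions can behave that way, possibly through crowding or bridging, so that periplasmic defects appear only when the domain is expressed alone in the cytoplasm.

For that to happen here, a substantial loss would have to leave the signal unchanged. Our reference mutant shows that these very fusions register a halving, which is the smallest loss I need to find.

I will use the stocked full-length constructs. Each substitution goes into both plasmids, and I will assay replicate cultures under our standard conditions beside wild type, the reference and empty vectors.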